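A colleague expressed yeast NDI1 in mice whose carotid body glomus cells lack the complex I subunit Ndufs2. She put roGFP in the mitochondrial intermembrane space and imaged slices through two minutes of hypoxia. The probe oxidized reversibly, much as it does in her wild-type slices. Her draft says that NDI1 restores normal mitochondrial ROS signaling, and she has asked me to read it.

The draft needs a matrix recording, because NDI1 faces the matrix. Hypoxia normally lowers ROS there in glomus cells, but NDI1 turns that fall into a rise, even alongside intact complex I. Peroxide may then diffuse outward and produce her normal-looking trace.

She should repeat the protocol with matrix-targeted roGFP in wild-type, knockout and rescued cells. For each cell, she should subtract the baseline F400/F484 ratio from the hypoxic ratio, both corrected for background. A reversible rise confined to NDI1 cells would mean that the response has returned with altered ROS compartmentalization.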